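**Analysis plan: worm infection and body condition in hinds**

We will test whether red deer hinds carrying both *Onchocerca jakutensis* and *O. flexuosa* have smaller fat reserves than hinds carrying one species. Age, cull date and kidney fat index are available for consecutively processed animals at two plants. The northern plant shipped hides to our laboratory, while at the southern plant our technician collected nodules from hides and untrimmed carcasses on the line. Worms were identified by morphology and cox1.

Infection status will be assigned only after checking which surfaces were examined. At skinning, *O. flexuosa* nodules tend to be retained in the carcass's back fascia, while *O. jakutensis* nodules lift off with the hide. A northern hind with both species would therefore probably appear singly infected. Pooling the plants would misclassify such animals and confuse mixed infection with plant of origin.

1. Every northern hind will have its carcass coded as unexamined. Failure to find *O. flexuosa* on its hide will be treated as unknown status.
2. The main comparison will include only hinds with a matched hide and carcass search covering the back, from shoulder blades to sacrum, and the thighs.
3. Within that group, we will regress kidney fat index on mixed versus single infection, adjusting for age and cull date.
4. We will cross-tabulate species and surface for the southern plant. We will not use this to correct northern records, because skinning techniques may differ.

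Northern hides will contribute to *O. jakutensis* prevalence only. If too few fully examined hinds remain, we will arrange further carcass inspections.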